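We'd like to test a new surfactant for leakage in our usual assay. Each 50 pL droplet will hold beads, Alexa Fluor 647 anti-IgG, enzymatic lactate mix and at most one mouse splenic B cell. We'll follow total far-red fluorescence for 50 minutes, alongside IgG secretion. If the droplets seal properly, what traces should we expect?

You are equating retained dye with retained light, in a compartment that also holds a cell and another assay's chemistry. A seal keeps molecules in, but doesn't stop reactions between them, including ones that need both cell and reagent.

With this mix, a sizeable, variable share of B cells destroys the dye's fluorescence, apparently through oxidation. Expect flat traces from empty droplets, and both flat and falling traces from occupied ones. You could reject a perfectly good surfactant.

Judge leakage from the empty droplets, and run the same cells with and without mix. Score whole-droplet percentage loss every ten minutes, flagging anything beyond the median plus three standard deviations of occupied, kit-free droplets. Flagged cells have unmeasurable IgG, and the remainder lean toward low lactate release, so take population secretion from the kit-free run if many fade.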